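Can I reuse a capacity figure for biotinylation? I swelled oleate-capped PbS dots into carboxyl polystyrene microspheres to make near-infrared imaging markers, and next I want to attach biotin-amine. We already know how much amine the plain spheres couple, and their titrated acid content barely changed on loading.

No, remeasure on the loaded spheres. Oleate-capped dots gather at the surface and can remove roughly two-thirds of coupling capacity, while their ligands apparently keep the titration high. The loss for PbS needs checking.

Using EDC/sulfo-NHS, saturate weighed loaded and plain samples with the cleavable amine N-APPA. Wash, release 2-thiopyridone with 4 mM TCEP for 45 minutes, and spin down. Pool the supernatant with two washes and read at 343 nm (ε = 8,000 M⁻¹cm⁻¹). Moles released divided by bead mass gives your upper limit for biotin.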